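What can a measurement at rest tell you about behavior under strain? Sometimes very little. The molecular tethers that stick a vesicle to another membrane can look frozen in place when left to thermal jostling. Stretch them by driving pockets of water between the membranes, and they move out of the way.

Likewise, cells short of the export protein SEC23A deliver small amounts of cargo to their surface nearly on time, probably thanks to a sister protein, but lag when cargo is plentiful. Different machinery is involved, yet gentle conditions understate the effect in both.

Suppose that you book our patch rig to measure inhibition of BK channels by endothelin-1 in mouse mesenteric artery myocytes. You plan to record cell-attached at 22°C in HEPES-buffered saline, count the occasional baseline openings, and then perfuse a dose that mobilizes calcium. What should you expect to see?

Your baseline is the slack tether or the lightly loaded cell. Calcium is what puts BK channels to work, and with little of it there is hardly any activity to take away. In addition, your agonist changes the load during the measurement, because its calcium signal promotes opening. We would suspect a flat trace, or even an increase, despite any real inhibition. The evidence is limited to angiotensin II in rat renal vessels, so your preparation needs its own check.

Alongside agonist-only cells, run cells whose calcium is held high in advance. Start with 1 µM ionomycin in a bath containing 1.8 mM CaCl2, let activity level off, and perfuse endothelin-1 in that same solution. Please don't substitute calcium-free conditions, which may shut down the inhibitory pathway. Book imaging time to confirm that the agonist adds no more calcium, and count as inhibition only a fall beyond that seen with ionomycin plus vehicle.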